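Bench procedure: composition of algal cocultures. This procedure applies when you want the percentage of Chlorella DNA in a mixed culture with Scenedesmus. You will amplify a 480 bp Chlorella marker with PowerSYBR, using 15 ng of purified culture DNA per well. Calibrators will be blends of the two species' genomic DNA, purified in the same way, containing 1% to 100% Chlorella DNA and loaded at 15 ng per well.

1. Prepare the ordinary master mix without carrier. Long-amplicon PowerSYBR assays overestimate DNA-rich samples when DNA-poor standards amplify less efficiently, but here calibrators and samples all hold 15 ng of algal DNA, so that gap does not arise.

2. Run blends, cultures and the usual blanks together, so they share cycling conditions.

3. Fit Cq against log10 of the Chlorella percentage, because Cq falls linearly with the logarithm of starting target.

4. Read each culture from that line and report its percentage of Chlorella DNA.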